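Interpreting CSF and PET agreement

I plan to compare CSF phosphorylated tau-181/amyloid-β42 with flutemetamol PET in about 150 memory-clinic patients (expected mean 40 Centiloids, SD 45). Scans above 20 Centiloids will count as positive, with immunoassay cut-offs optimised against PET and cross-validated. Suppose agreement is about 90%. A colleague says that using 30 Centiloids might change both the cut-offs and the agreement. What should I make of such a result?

The first thing I want to know is how many patients lie between 20 and 30 Centiloids, since only they change labels. A normal distribution with mean 40 and SD 45 would put about 8% there, or roughly 13 people. But memory-clinic amyloid values usually form two groups, one near zero and a broad one around 70-90, and both thresholds sit in the trough. My rough expectation is therefore five to ten people.

At 90% agreement I have about 15 discordant patients. If all those relabelled moved the same way, agreement at a fixed CSF cut-off would shift by about three to seven points. That is the extreme, though. Borderline patients will have mixed CSF results, so some disagreements disappear as others appear. With a split of five against three, the net change is two patients, just over one point. Against sampling uncertainty of about five points either way, that is small. To overturn the result, I would need an unusual pile-up in that narrow band, nearly all on one side of the CSF cut-off.

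The optimised cut-off could move somewhat upward at 30 Centiloids, because a few mildly abnormal patients become PET-negative. But the CSF ratio also separates into two groups, so its cut-off can slide through a sparse region while reclassifying few people. I also wonder about saturation, since amyloid-β42 can exceed an assay's upper limit and levels off as plaques accumulate. Both happen mostly in clearly negative or clearly positive patients, so they hardly affect a binary comparison.

I would take the cross-validated 90% as good agreement between the CSF ratio and amyloid PET in this kind of clinic, with an interval of roughly 85-95%. I'd keep 20 Centiloids as the prespecified definition and show 30 as a sensitivity analysis, expecting a modest cut-off shift, agreement within a few points and the same conclusion.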